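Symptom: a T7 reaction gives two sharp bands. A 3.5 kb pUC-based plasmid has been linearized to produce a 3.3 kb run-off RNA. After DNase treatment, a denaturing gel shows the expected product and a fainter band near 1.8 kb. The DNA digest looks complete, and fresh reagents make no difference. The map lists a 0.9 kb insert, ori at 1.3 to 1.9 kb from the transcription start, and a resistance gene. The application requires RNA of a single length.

The likely cause is termination inside the replication origin, since the short band's length maps there. A pUC origin can halt around half of T7 polymerases despite having no annotated terminator. Digesting longer or amplifying the same region should not help, because the sequence remains.

Correct the template as follows.

1. Take the origin's near edge, here 1.3 kb along the direction of transcription, as the length limit.
2. If an RNA within that limit is acceptable, end the template there or earlier by restriction digestion or with a reverse primer.
3. To retain 3.3 kb, insert at least 2.0 kb between promoter and origin, and end the new template at 3.3 kb. Otherwise, amplify an origin-free region from another source using a forward primer that carries the promoter.
4. Make sure only one T7 promoter is present, especially in plasmid-derived amplicons.
5. Check a small, DNase-treated reaction on a denaturing gel for stops introduced by the replacement DNA.

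To confirm the diagnosis, use templates that still include the origin. Adding DNA between promoter and stop should enlarge the short RNA by the same amount, while extending the template's far end should leave it unchanged. Uncut plasmid should give a ladder at d + kP, where d is the stop distance, P the plasmid length and k the number of completed laps.

Do not dismiss the band because it is faint, as staining follows mass. Calculate S as short-band intensity divided by 1.8, and F as full-length intensity divided by 3.3. The fraction terminated is p = S/(S + F). Where redesign is impossible, excise the full-length band and scale up to cover this fraction and purification losses.

A terminator-like sequence is suspected, but the precise stop remains unknown. Other origins, polymerases, conditions or the reverse orientation need their own gel check.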